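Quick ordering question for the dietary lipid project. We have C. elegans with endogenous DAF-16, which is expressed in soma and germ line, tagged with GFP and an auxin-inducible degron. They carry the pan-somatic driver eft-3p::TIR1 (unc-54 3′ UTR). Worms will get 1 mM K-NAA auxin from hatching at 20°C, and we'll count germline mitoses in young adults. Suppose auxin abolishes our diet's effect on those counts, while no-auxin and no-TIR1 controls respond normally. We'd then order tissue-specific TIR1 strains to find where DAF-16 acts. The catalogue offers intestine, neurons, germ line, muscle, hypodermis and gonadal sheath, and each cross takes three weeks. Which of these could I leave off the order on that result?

It helps to trace where DAF-16 is actually removed. The worms take up auxin from hatching, and it reaches both soma and germ line. Tagged DAF-16 is then destroyed wherever TIR1 is also present. Your controls make it unlikely that the tag, the driver alone or auxin alone abolished the diet response, so depletion is the sensible explanation. They do not tell you which cells were depleted.

The five somatic tissues all fall within the driver's intended range, so any of them could be responsible. Even distant ones, such as neurons or intestine, can influence germ cell division through signals or nutrient supply. That leaves the germ line as the tempting one to drop, because a somatic driver should have spared it.

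Think about whether it really would be spared. The eft-3 promoter comes from a translation factor gene and can work in germ cells. The construct's somatic restriction depends on features such as its 3′ UTR and germline silencing of transgenes, which need not be absolute. TIR1 acts catalytically, so a small amount could remove considerable DAF-16 over days of exposure. Labs' results on this are mixed, so it is only a risk, but nothing you describe measures germline DAF-16 after treatment.

Now suppose the germ line is spared perfectly. Your result would then show that somatic DAF-16 is necessary and that germline DAF-16 cannot support the response alone. It could still be required there as well, for example to let germ cells respond to a somatic signal, since you would never have removed it. Either way, the germ line remains a candidate. Including it adds one parallel cross, whereas adding it later costs another three weeks.

Leave none off. Order all six, including the germ line strain, and run the crosses together. I can't say which tissue will matter, but I am confident this result would not rule any of them out.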